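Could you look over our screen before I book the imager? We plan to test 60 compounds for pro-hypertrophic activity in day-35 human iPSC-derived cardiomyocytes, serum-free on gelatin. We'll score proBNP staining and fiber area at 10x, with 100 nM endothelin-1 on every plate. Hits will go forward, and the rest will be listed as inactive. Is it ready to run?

Your inactive list depends on signaling being turned into something visible. Whenever detection needs further steps, real activity that stops short of them reads as nothing. Autophagy assays in amoebae meet this when a reporter is cleaved but its two fluorescent proteins stay joined: the customary free GFP band is missing although autophagy is working.

Your further steps are peptide accumulation and structural change, so expect too few hits, even on plates where a strong control stains well.

Both of your readouts can miss compounds that raise NPPA or NPPB mRNA two- to fivefold. Even endothelin-1 can leave cell area unchanged and lower fiber area while the fibers stain more brightly. Before running, add qPCR of both genes at 24 hours for every compound, with 10 nM bryostatin-1 as a moderate control, ideally across four or five differentiations. List a compound as inactive only when both controls respond and both genes' upper confidence limits fall below a threshold set from vehicle variability.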